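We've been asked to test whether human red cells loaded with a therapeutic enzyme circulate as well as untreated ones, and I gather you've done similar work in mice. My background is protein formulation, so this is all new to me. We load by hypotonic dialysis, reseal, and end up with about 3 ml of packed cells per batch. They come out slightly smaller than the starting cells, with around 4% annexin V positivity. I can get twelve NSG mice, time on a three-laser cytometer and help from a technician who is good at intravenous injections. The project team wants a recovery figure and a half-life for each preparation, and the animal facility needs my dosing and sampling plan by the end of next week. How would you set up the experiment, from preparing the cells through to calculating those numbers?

I'd co-inject loaded and untreated cells from the same donor, so each mouse is its own control. NSGs clear human red cells within hours to a day unless macrophages are depleted. Depletion also masks some loading damage, so test both conditions.

- Use two mice for a pilot, six depleted and four undepleted, split across two batches.
- Deplete with intravenous clodronate liposomes (5 mg/ml), giving 100 µl three days before transfer and 50 µl the day before. Monitor weight daily.
- Start from leukoreduced red cells. Wash until the supernatant is clear, then label with CFSE or CellTrace Far Red, swapping dyes in half the mice.
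- Mix equally and inject 200 µl at 40% hematocrit by tail vein, premixed with 20 µl of washed mouse red cells in a third color as a tracer. Save some to measure the input ratios.
- Take 2–5 µl at 3 and 30 minutes and 2, 6, 24, 48 and 72 hours. Count by cytometry with counting beads.

Human cells start leaving the circulation within minutes, so calling the first bleed 100% overstates recovery. Instead, divide each preparation's ratio to tracer in blood by its input ratio. Without a tracer, use labeled cells per ml times blood volume (about 75 ml/kg), divided by cells injected. Report recovery at 30 minutes and 24 hours. For half-life, fit each mouse's decline from its peak and divide 0.693 by the exponential rate constant, reporting any fast initial loss separately. Check it against the observed 50% crossing.

Your most reliable result will be the loaded-to-untreated ratio, normalized to input. Tell the team that these half-lives rank preparations but won't predict survival in patients.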